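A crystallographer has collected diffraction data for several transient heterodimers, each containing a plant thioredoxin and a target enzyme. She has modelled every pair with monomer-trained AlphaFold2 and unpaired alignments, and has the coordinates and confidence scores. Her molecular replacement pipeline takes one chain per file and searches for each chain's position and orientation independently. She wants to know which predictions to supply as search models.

The right score depends on which part of a prediction will be used. When the predicted docking matters, AlphaFold's confidence can be a weaker guide, because two well-folded chains may sit in the wrong arrangement. Interface energy after constrained relaxation then tends to separate near-native from incorrect poses better, although results across labs are mixed and that advantage should be checked on known complexes.

Here, however, each chain is placed independently against the diffraction data. The predicted docking is thrown away, so an error in it cannot carry through to the solution. What matters is the accuracy of each chain, and the usual selection by pLDDT is appropriate.

1. Split every prediction into its two chains, and group the copies of each protein.
2. Average pLDDT over each chain separately, and choose the copy with the highest value. The two partners may come from different predictions.
3. Remove residues with pLDDT below about 70, since uncertain loops and tails mostly add noise to the search.
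4. Inspect the predicted aligned error within each chain. If two confident domains have an uncertain relative position, make them separate search models.
5. Convert the pLDDT values in the B-factor column to estimated B-factors, unless the pipeline does this itself. Otherwise, the most reliable atoms will receive the least weight.
6. Run molecular replacement, normally starting with the largest well-predicted component. Fix its position and search for the rest.
7. Judge the solution by its likelihood gain, translation-function Z-score and crystal packing. Confirm that refinement lowers the free R factor and that the map shows features absent from the search models.

The interface can then be built from the electron density. Calculating energies for the predicted interfaces would only grade an arrangement that this procedure never uses.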